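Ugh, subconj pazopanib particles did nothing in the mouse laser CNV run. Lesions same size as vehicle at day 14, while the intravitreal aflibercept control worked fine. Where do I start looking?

My best bet is that too little free pazopanib reached the choroid. Aflibercept shows that the model and readout work, but says nothing about your delivery. I'd look at these in order:

1. The particles released too slowly. Pazopanib is practically insoluble at neutral pH, and conjunctival and choroidal blood flow clear what little dissolves. Mill finer or use a faster releasing carrier, since adding more of the same particles may barely raise exposure.
2. The dose never stayed in. Mouse blebs reflux easily, and particles settle or lodge in the needle. Assay a few mock injections, then give 2 to 5 µL posteriorly through a tunnelled 33G track, waiting 20 to 30 seconds before withdrawing. Favour the low end at the same dose, since a wide bleb may also lose more drug to conjunctival vessels and lymphatics.
3. The timing was off. Lesions grow mostly in the first week, so a slow depot should go in two or three days before laser. If it empties early, redose around day 4. Add a day 7 readout, before spontaneous regression narrows the difference.
4. The batch was underloaded or aggregated. Check drug content and particle size on the leftovers, and remake it if either is off.

After that bench check, the quickest discriminator is a small exposure study. Dose three or four mice per time point and collect at one hour and days 3, 7 and 14. Measure drug in the injection site, RPE/choroid and retina by LC-MS, removing the depot first and changing instruments, because one stray particle can swamp the result.

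Little drug at the site at one hour means a dosing failure, a persistent depot with low choroidal levels means poor release or penetration, and an empty site by day 3 means rapid loss. Pazopanib binds melanin and protein heavily, so high total levels in pigmented tissue don't prove activity.

In the next efficacy run, add an intravitreal pazopanib arm. If only that works, the route is the limitation and I'd switch. If both fail, use oral pazopanib to separate compound from formulation.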